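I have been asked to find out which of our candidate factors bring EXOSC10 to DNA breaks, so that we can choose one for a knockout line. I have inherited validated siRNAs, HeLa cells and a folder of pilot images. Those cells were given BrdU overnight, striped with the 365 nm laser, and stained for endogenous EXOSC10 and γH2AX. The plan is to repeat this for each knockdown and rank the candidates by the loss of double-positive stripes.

Before ranking anything, I need to get EXOSC10 out of the nucleoli, using 40 nM actinomycin D for one hour before irradiation. Otherwise bright nucleoli will dominate, probably leaving little protein free to reach the breaks. If real stripes look negative even with control siRNA, I will have little room to detect a loss.

That means 2 µL of 40 µM stock per 2 mL in every dish, with staggered additions and drug in the imaging medium. I must keep the dose low. It preferentially inhibits RNA polymerase I, whereas inhibiting polymerase II would itself impair recruitment.

I will first confirm in unirradiated cells that each knockdown shows equivalent release into the nucleoplasm, since poor release could pass for a hit. The benefit is only qualitatively established, so I also want an irradiated drug-free dish, plus a drug-only dish for background γH2AX.

Then I can fix at 30 minutes and score 20–30 cells per preparation across three experiments. When we later test repair efficiency in the knockout, I will leave the drug out.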